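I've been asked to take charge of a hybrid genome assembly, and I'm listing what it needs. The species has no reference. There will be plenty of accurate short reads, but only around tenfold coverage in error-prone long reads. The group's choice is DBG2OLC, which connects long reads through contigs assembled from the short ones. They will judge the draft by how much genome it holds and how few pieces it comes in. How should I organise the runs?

My instinct is to supply every contig. Yet for the spider Stegodyphus dumicola at about 9× PacBio coverage, that gives a shorter, more broken assembly than filtering by length and depth. I can't assume our species follows suit, so I need a control.

I'll plot contig depth against length and note where the long contigs gather. My inputs will be the full set, everything above 300 bp, and everything above 300 bp lying between half and one and a half times that depth. A heterozygous sample earns another run with a lower floor, since half-depth contigs can be genuine.

Settings stay identical, with `LD 0` so that compressed reads are rebuilt. I'll rank runs by total size and N50, the length-weighted median piece size.

Wrong joins and duplicates can flatter those numbers. I'll therefore polish the filtered leader and the control with all good short reads, then compare BUSCO gene completeness and duplication, short-read mapping, and clustered breaks in long-read alignments.

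No gain, or worse quality, means keeping everything. Otherwise I'll use the length cutoff, adding depth limits only if they beat it.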